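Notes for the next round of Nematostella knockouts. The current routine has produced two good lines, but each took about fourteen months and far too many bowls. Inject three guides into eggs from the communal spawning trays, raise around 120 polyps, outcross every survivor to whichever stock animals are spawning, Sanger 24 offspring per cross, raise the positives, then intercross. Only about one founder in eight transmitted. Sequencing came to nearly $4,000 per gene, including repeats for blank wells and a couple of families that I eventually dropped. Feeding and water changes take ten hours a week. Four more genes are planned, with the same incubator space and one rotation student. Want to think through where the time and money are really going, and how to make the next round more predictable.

My main cost is raising, crossing and sequencing families from founders that never transmit, so I need to select earlier.

I'll sequence the targets in a fixed set of parents, since communal stock variants can block guides and confuse traces. I'll also confirm two copies by qPCR, because deletion carriers can sequence as wild type. My blanks were probably technical, but repeated failures where another locus amplifies could be homozygous deletions. Then I'll test guides on about ten larvae each, replace weak ones, and coinject fluorescent dextran to discard missed eggs.

From 40 polyps, I'll genotype tentacle clips and cross only the ten most edited. Guides spaced for a visible deletion let me screen pooled larvae on gels, saving Sanger for carriers. If deletions are rare, pooled amplicon sequencing is my fallback.

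I'll keep two alleles per gene and stagger genes in pairs, checking that clips predict transmission before discarding spares. Two generations still take most of a year, but bowls should halve.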